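How often does a tool reach only what its name promises? I have been reading about a genetic switch used to activate fly brain neurons. Sleep rises and then falls, as though the flies had slept their fill. Yet the switch also works in the nerve cord, and cells there probably cause the fall.

Calcein, a dye for growing bone, misleads too. On the zebrafish jaw it also enters dead cells capping small skin spikes, so shedding those caps looks like losing mineral. In both cases a second population responds to the tool, and its behavior is credited to the first.

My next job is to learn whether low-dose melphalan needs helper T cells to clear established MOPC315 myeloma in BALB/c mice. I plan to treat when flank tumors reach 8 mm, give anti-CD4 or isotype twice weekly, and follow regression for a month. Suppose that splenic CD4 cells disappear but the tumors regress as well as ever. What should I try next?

I would be tempted to raise the dose, but anti-CD4 is my switch or dye, and the myeloma could be my nerve cord or skin. An antibody that injured the tumor would make up for the immunity it removed, and I would wrongly decide that the drug needs no help. Nor could I mask the unwanted contribution as I would in an image, because killing tumor cells changes the burden that immunity has to control.

MOPC315 is reported to carry CD4, and anti-CD4 can restrain it, probably directly, though by an unknown amount. So I will first stain our stock and cells from untreated tumors with the depleting clone, excluding dead cells and host lymphocytes. If they are positive, I will knock Cd4 out of the line, confirm that it still grows and responds to melphalan, and check that any direct antibody effect has gone. Only then will I repeat the depletion.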